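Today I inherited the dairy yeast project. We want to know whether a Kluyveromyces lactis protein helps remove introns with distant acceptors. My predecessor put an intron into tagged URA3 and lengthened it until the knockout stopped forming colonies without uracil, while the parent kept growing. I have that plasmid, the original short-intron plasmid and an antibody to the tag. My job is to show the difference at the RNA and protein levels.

First I must find a version of this intron that the parent splices well enough to give a solid band, while the knockout still struggles. It may well be one on which both form colonies. The inherited plasmid was tuned to put the knockout below the growth threshold, and that threshold can lie far beneath what an antibody detects. The parent could be just scraping by. Blotting that pair alone might make a real defect look like nothing.

So I'll fill in the gap between my two plasmids with several branchpoint-to-acceptor spacings. The fission yeast starting values of 12, 16, 21 and 30 nucleotides may not transfer, so I'll let measurements in this species set the range. Inserts must contain no new acceptor that could take over, and I'll stay away from extremely short spacing.

Next, parent and knockout each get every plasmid. I'll spot them on uracil-free and 5-fluoroorotic acid media, since counterselection can separate strains that both grow without uracil, and run RT–PCR and westerns on them all.

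Then I make two choices. The plate figure gets a weak intron that splits growth from no growth. The gel figure gets a middling intron with plenty of parental product and an obvious drop in the knockout. I'll display the full range beside them. If the inherited plasmid already gives good parental bands, one construct will do.

For numbers, I'll use junction-primer qPCR on cDNA, normalized to another message from the vector. With near-doubling each cycle, the relative level is 2^(Ct of vector message − Ct of spliced URA3). The primer should amplify an intronless plasmid and reject the intron-bearing one.

Finally, the short intron is my detection control, and an N-terminal tag can reveal truncated protein as evidence of expression. Good controls with no spliced product in either strain will send me to a stronger intron.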